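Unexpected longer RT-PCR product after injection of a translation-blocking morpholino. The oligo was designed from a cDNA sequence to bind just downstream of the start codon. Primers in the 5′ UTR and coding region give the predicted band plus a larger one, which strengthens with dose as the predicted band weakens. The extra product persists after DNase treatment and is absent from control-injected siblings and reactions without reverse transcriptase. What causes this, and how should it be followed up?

Your morpholino is most likely also blocking splicing. Start codons often lie near an exon boundary, which is invisible in cDNA, and an oligo binding beside a splice site can cause intron retention or use of a cryptic site within the intron, even if it matches only exon sequence. Less likely, it masks an exonic splicing enhancer. Your controls argue strongly against genomic DNA.

- Align the oligo to the genomic sequence first. Look for a junction within or near the target, and check whether the intron's length matches the size increase. Don't dismiss a target split between two exons, as about 12 consecutive bases pairing beside the splice site may be enough.
- If the target lies within an internal exon, also check for a shorter, skipped product, using primers in the exons on either side.
- Gel-purify and sequence both bands, cloning if the traces are mixed. A whole intron means retention, while a partial one means a cryptic site. This also exposes heteroduplexes, which can run misleadingly high.
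- Translate the altered sequence, looking for a premature stop or an in-frame insertion, since any protein made could retain activity.
- Quantify both forms with junction-specific qPCR, because ordinary PCR favours the shorter product. Oligo(dT) priming reduces the contribution from nascent RNA.

The oligo may still give a useful knockdown, but report the splicing effect and check protein if you have an antibody, as correctly spliced RNA may still be blocked from translation. To establish that any phenotype is specific, reproduce it with a non-overlapping 5′ UTR morpholino well clear of junctions, checking that one by RT-PCR too, and rescue with mRNA lacking the binding site. If those disagree, use a CRISPR mutant.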